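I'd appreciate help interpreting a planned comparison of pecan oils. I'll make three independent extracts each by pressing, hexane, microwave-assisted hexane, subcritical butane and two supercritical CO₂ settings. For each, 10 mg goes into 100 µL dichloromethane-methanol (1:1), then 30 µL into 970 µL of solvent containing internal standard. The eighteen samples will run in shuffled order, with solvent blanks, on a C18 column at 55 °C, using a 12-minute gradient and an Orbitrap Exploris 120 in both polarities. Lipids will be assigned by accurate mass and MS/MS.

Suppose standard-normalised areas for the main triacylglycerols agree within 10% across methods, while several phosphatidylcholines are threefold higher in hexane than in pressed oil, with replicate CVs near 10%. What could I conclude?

You could conclude that the methods give very similar profiles of the main triacylglycerols, while hexane oil contains about three times as much of those phosphatidylcholines per milligram as pressed oil.

With three independent extracts and CVs near 10%, a threefold difference is far beyond replicate scatter. Instrument drift is not a credible explanation for either finding. Shuffling spreads it across methods, the internal standard corrects general sensitivity changes, and substantial remaining drift would have inflated those CVs. Accurate mass and MS/MS also keep assignments secure through small retention shifts.

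The pattern makes chemical sense, because all these methods recover storage triacylglycerols readily, whereas pressing leaves more membrane phospholipid in the cake.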